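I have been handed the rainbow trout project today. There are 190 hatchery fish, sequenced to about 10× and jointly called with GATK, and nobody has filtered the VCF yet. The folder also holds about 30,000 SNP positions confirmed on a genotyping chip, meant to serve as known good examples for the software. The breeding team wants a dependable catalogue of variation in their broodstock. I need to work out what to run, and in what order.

A chip can confirm that a site is polymorphic while our reads still measure it badly. Trout have plenty of duplicated sequence, so I expect some markers to map poorly. GATK's variant quality score recalibration (VQSR) learns from our annotations at those positions, and would take the bad ones as examples of good calls. Worse, a 99.9% tranche must keep nearly every truth site, so they would drag the cutoff down. Adding clean training sites would leave that obligation in place.

My first job is therefore to clean the list. I will pull the chip positions from our raw VCF and drop records with QD < 2, FS > 60, MQ < 40 or SOR > 3, checking those limits against our distributions and counting what remains. The survivors become both training and truth, with a prior of 13, or about 95% confidence. Then I will recalibrate the whole raw callset and apply the 99.9% tranche.

Support for this is indirect and comes from plants. I will check whether the retained SNPs reproduce the population clusters of our best-covered fish, and tighten the tranche if they blur.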